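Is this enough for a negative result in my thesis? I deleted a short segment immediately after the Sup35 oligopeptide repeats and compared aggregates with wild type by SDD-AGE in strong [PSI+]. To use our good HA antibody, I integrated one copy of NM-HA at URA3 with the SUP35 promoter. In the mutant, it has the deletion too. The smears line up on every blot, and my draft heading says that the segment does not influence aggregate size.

Best answer: Your data support only "no difference was detected in cells expressing NM-HA." Deleting the region after the repeats can slightly enlarge aggregates, and tagged NM can erase that enlargement despite all three of your precautions with copy number, promoter and allele. This is known for only one deletion and background, so test yours directly.

The priority is an SDD-AGE of wild type and mutant lacking NM-HA, with matched Sup35 levels and an anti-Sup35 antibody. Write your heading from that blot.

To keep using HA, insert it between M and C in full-length, allele-matched Sup35. Trust those strains once they reproduce the direction and approximate size of the untagged difference on the same gel.

Should the untagged shift be faint or missing, give the tracer-free cells 3 mM guanidine hydrochloride for about 12 hours, stopping short of curing. Wash, then count seeds as they recover. If conversion is unaffected, slower recovery together with bigger aggregates and more soluble Sup35 points to poorer fragmentation.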